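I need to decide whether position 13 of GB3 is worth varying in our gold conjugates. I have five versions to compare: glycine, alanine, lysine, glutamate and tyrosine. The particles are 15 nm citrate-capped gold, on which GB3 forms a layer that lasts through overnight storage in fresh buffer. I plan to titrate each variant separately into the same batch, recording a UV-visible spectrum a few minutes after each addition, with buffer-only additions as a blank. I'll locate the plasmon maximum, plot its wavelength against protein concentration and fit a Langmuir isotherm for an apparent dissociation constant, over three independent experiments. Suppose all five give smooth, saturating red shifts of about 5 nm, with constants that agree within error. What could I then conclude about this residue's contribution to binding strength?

Let's ask what moves the plasmon peak. It responds to the refractive index near the gold, so it reports how much protein has accumulated. A saturating 5 nm shift fits a monolayer, and aggregation would usually give broadening and a larger shift. The signal says nothing directly about how firmly that layer is held.

To turn coverage into affinity, Langmuir fitting needs molecules to leave and rebind during our few-minute wait. Yet this layer survives overnight in fresh buffer, so desorption is at least a hundred times too slow. Each addition largely sticks until the surface fills, and the midpoint reflects available surface and how far adsorption has progressed. For illustration, 2 nM particles holding roughly 200 proteins each would be half covered at about 0.2 µM added protein, however tight the binding.

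Now suppose the residue changed binding strength a hundredfold, with every variant still sticking. We would have the same particles, the same footprint and much the same smooth curve. That is also what we would see if the residue did nothing.

We can therefore conclude that all five coat the gold to a similar extent, but not that they bind equally strongly, and we should not drop position 13 on this evidence. Repeating a titration at a different particle concentration should move the supposed constant if it reflects capacity. To decide, we should premix each variant with a distinguishable glycine reference, add limiting gold, and measure each protein's depletion by isotope-filtered NMR or mass spectrometry. That ranks their ability to win the surface, while release under a competitor challenge would compare how firmly they stay.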